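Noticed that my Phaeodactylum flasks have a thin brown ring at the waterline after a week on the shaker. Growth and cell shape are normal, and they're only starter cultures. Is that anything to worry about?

No, that's normal. Phaeodactylum sticks readily to glass, and shaking leaves a few cells stranded at the waterline. With normal growth and cell shape, your starters are fine to use.

Inoculate from the suspended cells and leave the ring behind, so that you don't gradually select for stickier ones. Use a fresh flask at each transfer, and soak and brush the old one before autoclaving, which otherwise bakes the ring on. If it bothers you, a daily swirl by hand or a slightly slower shaker, around 100 rpm, usually reduces it.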